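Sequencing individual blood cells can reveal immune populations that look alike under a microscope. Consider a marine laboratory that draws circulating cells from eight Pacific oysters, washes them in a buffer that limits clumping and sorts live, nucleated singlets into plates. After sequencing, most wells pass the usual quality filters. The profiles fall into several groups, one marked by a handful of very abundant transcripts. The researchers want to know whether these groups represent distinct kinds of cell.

Interpreting such groups begins with asking what could have entered a well. In mouse blood, small red cells without nuclei can accompany a leukocyte through a DNA gate. Their abundant globin can divide wells into tiers unrelated to leukocyte identity, and analysts then score it and include it as a covariate. Pacific oysters, however, have no red cells. That source of RNA is absent, and ordinary cluster annotation is appropriate.

Normalise each well for library size, log-transform the values, select variable genes and cluster on the leading principal components. Find markers by comparing each cluster with the others. Then make the routine checks that each group appears in several animals and plates and is not explained by depth, cell damage or doublets.

If the group with abundant transcripts passes those checks, treat those transcripts as candidate markers of a haemocyte type or state. Specialised cells often devote much of their RNA to a few products. In situ hybridisation can then establish which cells express the markers and connect the cluster to a visible population.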